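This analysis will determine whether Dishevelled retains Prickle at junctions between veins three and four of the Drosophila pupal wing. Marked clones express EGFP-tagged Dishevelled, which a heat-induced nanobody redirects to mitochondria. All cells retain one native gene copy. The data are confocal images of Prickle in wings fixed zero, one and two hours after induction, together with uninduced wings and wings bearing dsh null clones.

These images arise from sudden extraction, which can break complexes despite native Dishevelled and briefly free Prickle, even outside clones. Pooling times or normalizing to adjacent cells could erase that signal.

The primary comparison will therefore be time zero against uninduced wings, with later times analyzed separately. We will measure cytoplasmic Prickle in equal circles that exclude membranes, index cells by proximal or distal distance from the clone, and average per wing. Reference cells will lie where each profile reaches baseline. Junctional Prickle in nulls will not count against acute release, since that tissue may have adapted.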